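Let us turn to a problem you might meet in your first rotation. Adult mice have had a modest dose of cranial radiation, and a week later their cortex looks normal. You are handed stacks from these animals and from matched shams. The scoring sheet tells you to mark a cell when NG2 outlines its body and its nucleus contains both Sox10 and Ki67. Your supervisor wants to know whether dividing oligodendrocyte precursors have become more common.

A hasty verdict that these counts are inflated by microglia would throw away a sound measurement. You can see where the worry comes from. After radiation, microglia divide, and some can label for NG2 without losing their branches. Had the sheet asked only for NG2 and Ki67, you would need to add Iba1 and set those cells aside.

But look at what it requires in the nucleus. Sox10 marks the oligodendrocyte lineage in the cortex, and microglia do not express it. NG2 then picks out the precursors within that lineage. The unwanted cells never qualify, so there is nothing to subtract.

So count in the ordinary way. Work blind, and move through each stack to confirm that all three signals belong to one cell. Divide by the volume examined, obtain a cortical density for each mouse, and compare the groups. If the irradiated mice have higher values, you may say that dividing precursors are more common. You would still need another experiment to learn whether their daughters become oligodendrocytes.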